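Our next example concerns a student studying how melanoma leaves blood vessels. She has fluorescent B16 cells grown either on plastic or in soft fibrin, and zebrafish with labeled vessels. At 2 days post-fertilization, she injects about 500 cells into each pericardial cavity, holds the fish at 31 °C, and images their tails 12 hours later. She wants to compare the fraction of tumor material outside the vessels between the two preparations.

Can one time point answer her question? Think about when it would fail. If she were following growth in yolk over several days, the graft might enlarge, sit unchanged, or shrink. B16 can even rise and then plunge when the fish are five to six days old, apparently because the host rejects it. That pattern is not consistent from lab to lab, so for a growth experiment you would check it yourself, using two sites and daily pictures.

Now look at her timing. She finishes twelve hours after a pericardial injection, when the fish are two and a half days old. Little division has occurred, the late drop is days away, and her measurement does not depend on growth in yolk. Her ordinary endpoint comparison is right.

For each fish, she divides the extravasated tumor area in the tail by the total tumor area in the tail. She scores the images blind, compares the groups across independent injection sessions, and reports the difference with a confidence interval. A larger fraction indicates more early vessel exit.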